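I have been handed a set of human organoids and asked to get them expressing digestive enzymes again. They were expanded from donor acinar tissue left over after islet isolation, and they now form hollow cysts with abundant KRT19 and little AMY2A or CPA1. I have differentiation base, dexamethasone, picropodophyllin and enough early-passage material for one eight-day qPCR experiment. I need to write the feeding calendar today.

My instinct is to keep the steroid throughout and save picropodophyllin for finishing. In mouse acinar-derived organoids, though, both act as early triggers and then impede maturation. That calendar would expose the cells just when enzyme expression should be climbing. Human cells are untested, so I will make early dosing my leading candidate and check it.

I will feed 10 µM dexamethasone with 0.2 µM picropodophyllin on days 0 and 2. On day 4, I will remove all the medium and give base without either compound, repeating that on day 6. Parallel wells will get base alone or both compounds for all eight days. I need RNA from days 0, 4 and 8.

What could fool me? Ductal and proliferation markers can fall under either drug schedule, so AMY2A and CPA1 must decide. For each, I will calculate 2^(ΔCt of continuous − ΔCt of withdrawn) at day 8, with ΔCt meaning target minus reference. Values above one favor withdrawal. I will want further donors before trusting the answer, and four days may not be the best duration.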